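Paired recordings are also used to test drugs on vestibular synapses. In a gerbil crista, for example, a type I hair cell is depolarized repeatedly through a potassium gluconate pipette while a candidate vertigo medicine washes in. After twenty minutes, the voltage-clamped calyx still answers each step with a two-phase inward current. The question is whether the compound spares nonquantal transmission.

Confirm that the raw presynaptic trace retains membrane capacitance and voltage-gated currents in every block used for the drug comparison. Should the seal give way during wash-in, the steps will drive pipette potassium onto the calyx, and even a blocked synapse can appear to work. Discard blocks in which the charging transients disappear and the current becomes purely ohmic. Two calyx findings reinforce that diagnosis: equally large jumps as the command starts and stops, and a slow time constant close to that of the terminal's own response to a +10 mV pulse.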